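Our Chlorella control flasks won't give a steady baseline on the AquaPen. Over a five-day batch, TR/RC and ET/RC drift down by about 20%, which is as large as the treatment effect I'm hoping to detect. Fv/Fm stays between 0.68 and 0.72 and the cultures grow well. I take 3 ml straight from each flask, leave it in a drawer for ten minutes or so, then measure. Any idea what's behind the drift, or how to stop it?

The likeliest cause is rising cell density. As the culture thickens, cells shade one another in the cuvette, so the average cell sees a weaker flash and fluorescence rises more slowly. TR/RC and ET/RC both depend on that initial slope, whereas Fv/Fm barely changes as long as the flash still saturates.

You can test this in an hour. Measure a day-five culture undiluted and at two-, four- and eightfold dilution, using its own cell-free supernatant so that nutrients and pH stay the same. If the values climb towards those of day one and level off, the drift is optical. From then on, dilute every sample to one density on that plateau. Around 1 to 2 µg chlorophyll per ml is a reasonable starting point, and OD750 will do for daily matching. Check a medium blank, and keep the volume and flash intensity fixed.

If the drift survives dilution, the cells are probably changing as the batch ages and light, CO2 and nutrients become limiting. A steady Fv/Fm doesn't rule that out. Log the pH, since a marked rise suggests CO2 is running short. The best fix is to dilute daily with fresh medium to the same starting density, allowing three or four days for the readings to settle before treatment. If you must use batches, inoculate more thinly and stay within exponential growth.

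I'd also replace the ten minutes or so with a timed fifteen, sample at the same point in the light cycle, and gently invert the cuvette just before reading. These mainly reduce scatter. Use a fresh aliquot for each repeat, because one flash affects the next.

For the experiment itself, compare treatments with same-day controls, using at least three independent flasks each. Match their densities in the cuvette too, or any treatment that merely slows growth could appear to raise TR/RC.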